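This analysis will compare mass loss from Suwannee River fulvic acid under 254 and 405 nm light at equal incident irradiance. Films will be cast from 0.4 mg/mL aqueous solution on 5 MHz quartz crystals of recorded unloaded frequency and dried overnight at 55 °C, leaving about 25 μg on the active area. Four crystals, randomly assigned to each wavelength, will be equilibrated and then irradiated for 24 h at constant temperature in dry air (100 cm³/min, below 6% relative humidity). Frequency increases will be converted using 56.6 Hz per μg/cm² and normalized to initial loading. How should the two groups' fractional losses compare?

Each crystal's fractional loss will be its frequency rise during irradiation divided by the frequency drop originally produced by its film. Taking the active area as roughly 1 cm², a 25 μg film gives a drop of about 1,400 Hz, so each 1% lost returns about 14 Hz.

Drift or slow evaporation could also move the frequency over 24 h, but to alter the comparison it would have to rival the photolytic signal and differ between groups. A crystal at constant temperature typically drifts by roughly a few hertz a day, equivalent to a few tenths of a percent of the film. Fulvic acid is essentially nonvolatile, and overnight drying followed by equilibration removes loosely held water beforehand. Both randomly assigned groups also see the same dry air, so any remaining background is shared. It could blur a very small loss at 405 nm, but it will not change the ranking.

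That ranking follows from how much light is absorbed and what each photon can do. At equal irradiance, the 405 nm source delivers about 1.6 times as many photons, but fulvic acid absorbs roughly ten times more strongly at 254 nm, so these thin films will capture several times more ultraviolet photons. Those photons also carry about 470 kJ/mol, against 295 kJ/mol at 405 nm, and are much more effective at driving the bond cleavage and decarboxylation that release CO, CO₂ and small volatile organics.

Results will be reported as the mean and standard deviation for each set of four crystals, and the difference will be read as the wavelength dependence of photochemical mass loss. The 254 nm films should lose a much larger fraction of their mass, plausibly by an order of magnitude or more, while the 405 nm films lose very little.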